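A polymer physicist watching a stepped film flatten would naturally assume that it barely slides on its support. On nonstick coatings, however, long chains slip appreciably, and a fit that forbids slip explains the extra speed with too low a viscosity. An identical film on bare silicon separates the two. In general, a process left out of a model gets credited to one left in.

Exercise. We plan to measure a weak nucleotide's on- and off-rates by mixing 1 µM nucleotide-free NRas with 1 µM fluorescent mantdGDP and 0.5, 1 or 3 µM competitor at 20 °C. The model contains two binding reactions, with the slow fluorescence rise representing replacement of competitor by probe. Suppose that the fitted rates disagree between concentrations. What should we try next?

Solution. The model allows the slow phase only one source, so any other source will distort the adjustable rates. Those rates correspond to the viscosity, and assuming that all the protein is ready to bind corresponds to forbidding slip. Protein that binds late would be counted as occupied by competitor, which should inflate the competitor's on-rate.

Nucleotide-free KRas can give a slow phase without competitor, probably because 20–30% converts slowly from a non-binding state. For NRas this is a suspicion, so test it. Record 1 µM of the same preparation with 1 µM probe alone, for as long as the longest competition trace. Fit one-step binding numerically, and look for a rise beyond the hyperbolic tail normal at equal concentrations. If there is one, add reversible conversion between non-binding and competent protein, and check that one shared set of constants fits every trace, including the control.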